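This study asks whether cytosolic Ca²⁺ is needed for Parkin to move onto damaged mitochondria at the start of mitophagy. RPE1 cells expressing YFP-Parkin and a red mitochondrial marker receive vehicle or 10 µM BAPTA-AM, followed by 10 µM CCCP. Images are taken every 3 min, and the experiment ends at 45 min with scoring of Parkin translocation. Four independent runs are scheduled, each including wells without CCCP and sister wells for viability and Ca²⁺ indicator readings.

**Rationale.** BAPTA-AM at 10 µM can suppress general autophagy. When the endpoint is mitochondrial disappearance, that can mimic a selective defect, and the dose must be chosen from LC3 blots with and without bafilomycin. Our endpoint is Parkin arrival within 45 min, which precedes engulfment and does not require autophagic degradation. We will therefore use the planned dose and a standard translocation analysis, without a flux titration.

1. **Confirm the treatment.** Sister wells must show that loading blunts an evoked Ca²⁺ rise and leaves the cells viable.
2. **Select cells.** We will choose cells from the frame before CCCP addition, applying the same YFP intensity range to both groups. Losses from detachment or focus drift will be recorded by group.
3. **Score recruitment.** An analyst blinded to treatment will build a mask from the red channel and divide background-corrected mitochondrial YFP intensity by cytosolic intensity. A cell is positive when this ratio exceeds a threshold fixed from wells without CCCP.
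4. **Summarize each run.** The primary outcome is the percentage of positive cells at 45 min. The full time course is secondary and will reveal any delay. Cells that never respond stay in the denominator.
5. **Compare groups.** We will calculate the chelator-minus-vehicle difference within each run and report its mean with a 95% confidence interval. The independent run is the unit of replication.
6. **Interpret the difference.** Similar curves with a narrow interval will indicate that recruitment tolerates this degree of buffering. Reduced or delayed recruitment will suggest a Ca²⁺ contribution, subject to the usual independent confirmation of a drug effect. A wide interval will be reported as inconclusive.

Conclusions will be stated in terms of Parkin recruitment, the step that these movies measure.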